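A cytokine mixture is supposed to put cultured blood vessel cells into an inflamed state, so that we can study their behaviour. But give the customary dose to stem-cell-derived brain vessel cells on serum-free chips, and cells disappear from the layer. The reason is unknown, and useful doses lie far lower.

Hydroxyurea is supposed to pause cell division. After a week at a high dose, though, young liver flukes still have few dividing cells days after its removal, possibly because those cells have died. Genes that fail to bounce back may be wrongly dismissed. Each tool has overshot and disabled the cells it was meant to probe.

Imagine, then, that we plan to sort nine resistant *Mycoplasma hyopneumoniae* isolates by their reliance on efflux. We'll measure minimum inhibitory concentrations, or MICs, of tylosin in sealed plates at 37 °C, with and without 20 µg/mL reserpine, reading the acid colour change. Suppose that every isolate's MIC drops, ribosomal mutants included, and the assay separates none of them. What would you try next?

Ask what all those cultures would share: days in a tool compound, at a strength chosen for other organisms. When that exceeds what cells can bear, they fail whether or not they possess the mechanism you care about. The reserpine dose is inherited, as the cytokine dose was, and our endpoint needs division to continue, much as the fluke test needs it to resume. Struggling bacteria make too little acid, so we could award efflux to all nine and overlook the importance of their mutations.

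Try less reserpine. We know that 20 µg/mL inhibits this particular species without any antibiotic. At 5 µg/mL, growth is normal in the handful of strains studied, yet some macrolide MICs still fall several hundredfold. Repeat at 5, and alongside it run antibiotic-free cultures at 0, 5, 10 and 20 µg/mL with equal solvent. Count any delay in colour change as failure, and go below 5 if you must. For each isolate, accept a reproducible fourfold or greater drop as evidence of efflux only when its reserpine-only well turns in step with its solvent control.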